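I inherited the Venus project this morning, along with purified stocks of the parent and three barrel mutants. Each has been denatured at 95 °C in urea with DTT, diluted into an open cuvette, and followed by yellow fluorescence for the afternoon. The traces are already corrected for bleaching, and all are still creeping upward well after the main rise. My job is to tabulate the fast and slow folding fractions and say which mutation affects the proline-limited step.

Purified fluorescent proteins can apparently include immature molecules that mature upon refolding, even without deliberate reduction. For GFP, that typically means 10–20% of recovery at around 0.02 min⁻¹, so calling my creep proline-limited could badly understate that rate.

I'll fit three exponentials with k3 free. For every variant, I'll also denature with 5 mM dithionite, dilute into aerated buffer without it, and fit the reoxidation rate. Wherever k3 matches, I'll calculate folding fractions over A1 + A2 only. Matching rates are indirect evidence, so I'll check that excluding oxygen suppresses the creep.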